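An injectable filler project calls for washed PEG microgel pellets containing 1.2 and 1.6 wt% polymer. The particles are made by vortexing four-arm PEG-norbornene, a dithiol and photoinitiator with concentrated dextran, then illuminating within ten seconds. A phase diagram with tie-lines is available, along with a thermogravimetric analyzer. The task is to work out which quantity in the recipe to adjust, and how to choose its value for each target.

Begin with overall PEG concentration P. At equilibrium, a mass fraction f forms the PEG-rich phase at concentration Pt, and the remainder has concentration Pb, so P = fPt + (1 − f)Pb. Along one tie-line, changing P would alter only the amount of droplet phase.

Now suppose vortexing moves the droplets a fraction h toward uniformity. Immediate curing captures c = (1 − h)Pt + hP. As h grows, P takes over and the endpoint loses its predictive value. This picture is inferred, and h has not been measured.

Swelling and water between particles then dilute c to the pellet fraction w. These effects require an empirical calibration, w ≈ a + bP, with a less than proportional response.

Therefore, prepare 2.2, 3.8 and 5.2% PEG, all well inside the two-phase region with excess dextran-rich phase. Hold the ten-second delay fixed, since long waits raise w. For identically washed, swollen and packed pellets, take w as mass lost at 350–425 °C over wet mass. Fit the line and solve P = (w − a)/b for each target within its range. Finally, test the premise by changing tie-line at fixed P, which should barely move w.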